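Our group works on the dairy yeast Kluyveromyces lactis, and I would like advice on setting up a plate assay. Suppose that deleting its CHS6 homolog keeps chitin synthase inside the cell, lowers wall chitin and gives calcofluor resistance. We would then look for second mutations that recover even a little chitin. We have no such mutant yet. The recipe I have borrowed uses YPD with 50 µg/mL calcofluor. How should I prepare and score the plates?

Use two media from the start. In export-blocked Saccharomyces cerevisiae, your borrowed recipe can make a partial suppressor look fully resistant, while synthetic complete (SC) medium can reveal it. Treat that as a risk in K. lactis, where the useful conditions may differ.

Pour YPD, buffered YPD and buffered SC with 0, 50 and 100 µg/mL calcofluor. For buffering, let 0.7 M KH2PO4, pH 7.0, make up a tenth of the final volume, which keeps the dye from precipitating in SC. Spot matched dilutions of wild type, the resistant parent and a first set of candidates. Score each against the parent and its own dye-free growth, counting partial inhibition as a lead.

You also need a weak suppressor as a standard. An APL6 homolog deletion is worth trying, but accept it only if a chitinase digest shows more chitin than in the parent. Measure chitin for important or conflicting hits too, since limited S. cerevisiae evidence suggests that YPD at 100 µg/mL can give false positives.

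Keep both media until you have that standard, then choose the lowest dose that distinguishes it from the parent.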